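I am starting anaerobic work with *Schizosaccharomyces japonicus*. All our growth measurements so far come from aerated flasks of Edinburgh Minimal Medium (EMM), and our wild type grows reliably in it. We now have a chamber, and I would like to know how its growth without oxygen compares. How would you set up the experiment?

The usual approach is to move an aerobic inoculum into the chamber and measure immediately, but lipids made in air can support several divisions even when lasting growth is impossible.

This species can grow anaerobically without added sterols, approaching its aerobic rate in EMM at 37 °C. EMM has not worked for every laboratory, though, and the reason is unknown. Test it in your chamber at your working temperature.

Prepare overnight cultures in air at 30 °C in EMM and yeast extract with supplements (YES). Passage each anaerobically in the same oxygen-purged medium until exponential growth ends, and only then inoculate your measurement flasks. Keep aerobic counterparts, plus an anaerobic *S. pombe* control, which should stop growing if oxygen is excluded.

Plot ln(optical density) against time, and divide ln(2) by the exponential slope for the doubling time. If your strain fails only in anaerobic EMM, move to YES or buffered, supplemented yeast nitrogen base. Both are tested alternatives and need no ergosterol or Tween 80.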